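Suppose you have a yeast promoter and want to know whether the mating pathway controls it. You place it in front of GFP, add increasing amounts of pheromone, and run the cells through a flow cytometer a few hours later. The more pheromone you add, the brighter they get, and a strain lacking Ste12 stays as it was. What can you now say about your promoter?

You can say very little yet. Pheromone can raise reporter protein per cell whatever the promoter, roughly three- to fourfold in sensitized strains. That boost follows dose and needs Ste12, exactly as true induction does, and deleting FAR1 won't remove it. So subtract autofluorescence, divide by side scatter to account for size and shape, and only then take treated over untreated. Do the same for constitutive promoters treated alongside yours. If they land near one and yours stays clearly higher, you have evidence of induction, which you should confirm with mRNA.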